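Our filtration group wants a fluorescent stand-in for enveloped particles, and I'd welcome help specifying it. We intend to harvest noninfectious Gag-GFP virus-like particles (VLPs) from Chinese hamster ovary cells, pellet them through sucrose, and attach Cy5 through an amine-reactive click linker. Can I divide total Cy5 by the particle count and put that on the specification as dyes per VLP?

That figure risks crediting VLPs with dye on co-purified extracellular vesicles. In Gag preparations from human HEK293 cells, this chemistry mainly labels the vesicle minority and leaves most VLPs without detectable dye. For hamster cells, treat the split as unknown until measured.

Estimate vesicles as total minus GFP-positive particles, then label that concentration of vesicles from mock-transfected cells alongside. If your stock's entire dye content per vesicle resembles the mock's, vesicles can account for it. On the specification, put the all-particle average and the labelled VLP fraction from super-resolution GFP/Cy5 images.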